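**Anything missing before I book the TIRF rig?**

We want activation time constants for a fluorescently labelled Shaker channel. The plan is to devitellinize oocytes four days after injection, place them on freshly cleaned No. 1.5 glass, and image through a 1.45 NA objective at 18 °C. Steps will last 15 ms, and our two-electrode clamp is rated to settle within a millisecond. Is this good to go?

**Best answer**

Not until you've traced how current reaches the area you image, which lies at the back of a very narrow crevice. A surface changes voltage only as fast as charge can be delivered, and a long, shallow path delivers it slowly, however good the amplifier is.

Peeled membrane seals against clean glass, making just such a path. Your electrodes will mostly reflect the freely bathed membrane, while TIRF sees only the sealed part. For an illustrative contact radius of 200 µm and gap of 5 nm, charging takes around 10 ms, and membrane folds lengthen that. Your steps would end short of their commanded voltage, and you would publish the delay as slow activation.

Prop the membrane off the glass with a hydrated, conducting polymer layer, thin enough to leave it in the roughly 100 nm evanescent field. High-molecular-weight polyethylenimine works, even though a polycation sounds like glue. Fill a silicone chamber on the clean coverslip with about 8.6 mg/mL of the 750 kDa material in pH 7.4 recording saline. After 30 minutes, rinse extensively with saline, leave the chamber full and lower the oocyte in.

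Before collecting channel data, compare underside step responses on coated and bare glass using the voltage dye di-8-ANEPPS. You need charging several times faster than activation. Submillisecond clamping isn't established for this coating, so confirm your fast time constants by cut-open voltage-clamp fluorimetry.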